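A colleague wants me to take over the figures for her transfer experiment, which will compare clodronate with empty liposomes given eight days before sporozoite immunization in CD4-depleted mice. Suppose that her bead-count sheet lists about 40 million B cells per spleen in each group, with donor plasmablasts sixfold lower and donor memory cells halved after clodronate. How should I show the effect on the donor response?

Cells per spleen will do. I'd hesitate if clodronate had reduced the entire B cell population, as it can on this schedule, because low donor counts might then overstate a priming problem. That outcome varies among labs, so I check the totals first. At about 40 million in both groups, there is no general loss to account for, and dividing by them would leave the fold differences essentially as they are. I'll show the matching totals in one panel and plot the absolute donor counts beside them.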